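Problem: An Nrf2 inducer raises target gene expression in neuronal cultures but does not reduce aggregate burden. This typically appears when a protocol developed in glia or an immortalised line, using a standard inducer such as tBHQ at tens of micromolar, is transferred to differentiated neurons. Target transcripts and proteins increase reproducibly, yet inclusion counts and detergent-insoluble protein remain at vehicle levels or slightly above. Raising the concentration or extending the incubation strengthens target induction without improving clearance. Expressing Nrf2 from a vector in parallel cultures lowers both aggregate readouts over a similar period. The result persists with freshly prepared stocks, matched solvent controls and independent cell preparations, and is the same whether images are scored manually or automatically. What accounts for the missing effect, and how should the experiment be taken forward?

The likeliest explanation, though unproven, is that the inducer adds protein damage that cancels the benefit of Nrf2. tBHQ oxidises to a reactive quinone, which modifies Keap1 but can also consume glutathione, generate reactive oxygen species and react with other proteins. Neurons have less antioxidant reserve than glia or most cell lines, so a borrowed dose can burden or even kill them. Target induction therefore shows that the pathway responded, even when the net effect is unhelpful. A vector supplies Nrf2 without that chemical stress.

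The best next step is to change the inducer. A noncovalent inhibitor of Keap1 binding, such as KI696 at roughly 0.1 to 1 µM, avoids the quinone chemistry. A potent triterpenoid such as CDDO-TFEA at 10 to 250 nM is a good alternative, although it is still an electrophile and needs titrating. Compare these with 1 to 20 µM tBHQ, keeping the vector as the positive control. Measure NQO1, both aggregate readouts, neuron counts and neurite integrity, plus Jun mRNA at 8 hours, which reports stress independently of Nrf2. Compare compounds at similar NQO1 induction, and choose one that neither raises Jun nor kills neurons. HMOX1 is a poorer guide to activation because it also responds to general stress.

The quickest discriminating test is to add the original tBHQ dose to cultures expressing the Nrf2 vector. Loss of the rescue shows that the compound opposes it, and accumulation of ubiquitinated proteins would support a burden on protein disposal. Avoid relying on p62 alone to judge autophagy, since it is itself an Nrf2 target.

Also check which cells respond to the drug by staining NQO1 alongside MAP2 and GFAP. A few astrocytes can account for bulk induction, while mature neurons may express too little Nrf2 for Keap1 inhibition to achieve much. Neuronal Keap1 knockdown tests that limit. If it lowers aggregates, further compound optimisation is worthwhile. If it doesn't, raise Nrf2 expression first, for example with a brief HDAC inhibitor pulse and its own control, or continue with the vector. Mouse cortical neurons repress the Nrf2 gene, so give them that pulse from the outset (1 µM trichostatin A for 8 hours). Follow it with 250 nM CDDO-TFEA for 24 hours, which can lower α-synuclein where tBHQ still fails. Other neurons and aggregates need their own validation.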